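Add flumazenil, which blocks one drug site on the GABA-A receptor, and certain apparently inactive compounds start to reduce the receptor's current. They probably enhance it at that site while inhibiting it elsewhere. What I take from this reading is that a net result near zero says little about its ingredients.

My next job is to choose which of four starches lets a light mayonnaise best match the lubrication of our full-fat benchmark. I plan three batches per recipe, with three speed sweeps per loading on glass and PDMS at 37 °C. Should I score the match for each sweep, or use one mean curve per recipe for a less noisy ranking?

A mean curve is a net result too, and will mute any mismatch found in only one contributor. My contributors are sweeps over increasingly worked material. Unlike the drug's actions they needn't oppose each other, and I need no blocker to separate them, as they are recorded separately.

The full-fat advantage lies mainly in sweep 1, probably because its droplets form an oil film at once while thickened emulsions must break down first. Later sweeps would water that down, and rejecting the first as running-in could all but erase it. I might choose a starch that matches only after shearing.

So I'll keep all three sweeps, each preceded by five minutes of rest, and average first with first, second with second and third with third across fresh loadings. Each starch gets three comparisons with the benchmark, low speeds included. If it matches only in the later two, I'll record it as matching worked mayonnaise only.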